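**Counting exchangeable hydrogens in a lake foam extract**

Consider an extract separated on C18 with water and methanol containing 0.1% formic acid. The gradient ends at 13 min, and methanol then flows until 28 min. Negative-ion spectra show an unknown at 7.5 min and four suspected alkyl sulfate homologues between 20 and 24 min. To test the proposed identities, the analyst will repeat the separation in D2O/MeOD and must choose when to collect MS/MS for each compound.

The choice depends on where in the programme a compound elutes. Retention during a fast gradient changes little, so 7.1–7.9 min is a suitable first window for the unknown.

The same rule is unsafe for the homologues. Molecules with a polar head and a long apolar tail that elute under isocratic methanol may be advanced by up to about 10 min in D2O/MeOD, gathering as sharper peaks near the gradient's end. Acquire and match them from 11 min, two minutes before that end, to about 25 min. Examine 13–16 min first, but retain the full range, because not every late compound moves.

With n hydrogens on O, N or S, [M−D]⁻ is heavier than the normal ion by (n−1) × 1.00628. A simple alkyl sulfate has n = 1, so expect an unchanged mass at a possibly very different time. Confirm it through its fragments and the consistent movement of the series.

The cause is unestablished, and the evidence comes from one column type. Run late surfactant standards in both eluents before tightening the windows.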